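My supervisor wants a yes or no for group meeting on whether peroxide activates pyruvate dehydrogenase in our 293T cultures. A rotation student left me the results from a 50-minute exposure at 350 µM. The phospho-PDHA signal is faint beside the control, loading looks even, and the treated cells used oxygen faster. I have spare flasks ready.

My provisional answer is no, because activity has probably gone down. Three cysteines on the enzyme's DLAT subunit can oxidize reversibly and suppress it despite the lost phosphate. Glutamine burning could account for the oxygen, so both clues may mislead me.

I'll treat half the flasks, isolate mitochondria from all of them with phosphatase inhibitors, and compare activity per microgram of protein. I'll avoid reductants, which might reverse the effect, and repeat respiration with and without a glutaminase inhibitor. Labs disagree on this response, so I'll commit only after seeing our rates.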